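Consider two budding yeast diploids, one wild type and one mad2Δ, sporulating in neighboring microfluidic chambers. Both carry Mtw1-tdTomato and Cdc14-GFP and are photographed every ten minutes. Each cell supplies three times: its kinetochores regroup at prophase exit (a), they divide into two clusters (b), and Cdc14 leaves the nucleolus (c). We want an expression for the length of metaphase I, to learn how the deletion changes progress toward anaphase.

Let anaphase begin at d, so metaphase lasts d − b. Then c − b = (d − b) − (d − c), and any head start in release shortens the estimate equally. In mad2Δ and mad1Δ, unlike mad3Δ, c often precedes even b, giving negative durations.

Anaphase follows cohesin cleavage, so measure d in Rec8-GFP strains as the first abrupt, sustained loss of bulk signal.

Finally, d − a = (b − a) + (d − b). These two mutants enlarge the first term and shrink the second. Because the changes oppose each other, report both terms with their sum.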